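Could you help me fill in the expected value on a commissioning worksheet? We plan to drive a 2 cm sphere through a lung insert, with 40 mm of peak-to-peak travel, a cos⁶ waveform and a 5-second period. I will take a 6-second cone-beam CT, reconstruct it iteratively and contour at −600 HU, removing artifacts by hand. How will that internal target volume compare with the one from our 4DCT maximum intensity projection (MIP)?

Look at how the object divides its time along its route. Covering a whole cycle does not mean that every part of the cycle is well recorded. When a position contributes to only a few viewing angles, reconstruction gives it a weak, distorted trace that may never reach the contouring threshold.

With cos⁶ motion, the well-recorded position is exhale. Your amplitude is 20 mm, half the travel, so the swept volume is 4.2 cc for the sphere plus 12.6 cc for its path, or nearly 17 cc. The MIP should approach that. The fast scan will fall short, and allowing for just a missing inhale tip would make your worksheet fail a normally functioning scanner.

Enter about 5 cc, roughly a third of the MIP. For this target, the fast contour keeps up with the MIP to 10 mm amplitude, then collapses. From 15 to 25 mm it stays near 1.2 times the static volume, and changing the reconstruction algorithm won't rescue it. Mark that entry as a collapsed contour, and add a 60-second scan to verify the real envelope, expecting agreement with the MIP within 1 cc.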